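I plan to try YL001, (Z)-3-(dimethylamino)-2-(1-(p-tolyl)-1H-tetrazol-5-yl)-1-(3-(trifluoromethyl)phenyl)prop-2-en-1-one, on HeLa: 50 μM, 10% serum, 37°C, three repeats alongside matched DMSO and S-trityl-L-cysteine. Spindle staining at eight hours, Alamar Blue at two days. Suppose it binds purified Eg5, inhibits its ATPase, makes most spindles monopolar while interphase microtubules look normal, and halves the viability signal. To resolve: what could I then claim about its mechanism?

The observations would form a coherent chain. Eg5 drives spindle poles apart, so inhibiting its ATPase should produce monopolar spindles, as S-trityl-L-cysteine does. Normal interphase microtubules argue against gross tubulin disruption, and prolonged mitotic arrest would be expected to lower the signal at two days.

The conjugated carbonyl raises the possibility of indiscriminate reaction with cellular thiols or amines. However, this is an enaminone: the β-dimethylamino group donates electron density into the system, making it much less electrophilic than an ordinary enone. Addition followed by loss of dimethylamine remains possible, and the tetrazole withdraws some electron density, but reactivity would have to be extensive to explain the findings. Widespread protein modification would tend to cause general toxicity or block mitotic entry, rather than leave most spindles monopolar in agreement with the purified-enzyme result. It is an unlikely explanation.

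The viability readout is less specific. Alamar Blue measures total reducing activity, so halving it could reflect fewer divisions, death or altered metabolism. Mitotic arrest is sufficient to explain a fall this large, although a single 50 μM dose cannot exclude additional contributions.

The supported claim is that YL001 is an Eg5 inhibitor that produces the characteristic monopolar spindle phenotype in HeLa cells, with Eg5 inhibition the likeliest cause of reduced growth or viability. Binding site, reversibility and selectivity over other proteins would remain undetermined. Matching dose responses for monopolarity and growth, or rescue by a YL001-resistant Eg5 mutant, would strengthen the causal link.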